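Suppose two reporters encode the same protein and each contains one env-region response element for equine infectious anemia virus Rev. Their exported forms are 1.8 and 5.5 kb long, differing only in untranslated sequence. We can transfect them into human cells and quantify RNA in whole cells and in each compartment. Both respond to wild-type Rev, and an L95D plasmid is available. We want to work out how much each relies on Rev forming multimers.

Cytoplasmic reporter RNA reflects two successive events: Rev must reach the nucleus, and it must then support export. As a rough model, background-subtracted mutant activity relative to wild type is A = N × M, where N represents nuclear availability and M represents the transcript's tolerance of poor multimerization.

Unmodified L95D disrupts nuclear localization, pushing N toward zero. A then vanishes whatever M is, and we learn nothing about dependence.

We must therefore raise N. Fusing an SV40 nuclear localization signal to L95D's C-terminus raises it partway while leaving multimerization severely impaired. E109K keeps N near one, but its residual self-association can mask dependence. Confirm localization by immunofluorescence and weakened association by co-immunoprecipitation.

Now add a short, tolerant Rev-dependent control, for which M is near one. Provided it stays active, A(reporter) / A(control) approximates M. Values clearly below one across Rev doses support dependence. Inspect nuclear and total RNA too, since unexported RNA may decay.

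M tends to fall with length, so estimate it separately for each reporter. Added sequence may also introduce inhibitory elements, whose effects this comparison cannot separate from length.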